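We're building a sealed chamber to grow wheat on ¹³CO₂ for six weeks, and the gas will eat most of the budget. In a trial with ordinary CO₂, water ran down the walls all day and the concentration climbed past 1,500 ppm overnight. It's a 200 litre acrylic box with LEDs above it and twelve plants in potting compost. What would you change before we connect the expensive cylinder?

Replace the compost first. Its microbes release unlabelled CO₂, which probably explains much of the overnight rise and would dilute your label throughout.

1. Grow in washed perlite or rockwool with half-strength Hoagland solution, covered against algae. Start labelling at emergence to minimise unlabelled carbon.
2. Add a fan and a chilled coil at about 10 to 12 °C, returning condensate to the roots. The wet walls come from transpiration. Aim for 20 to 22 °C and 60 to 70% humidity.
3. Dose to 400 to 500 ppm through a normally closed solenoid, only in the light. Some nightly rise will remain, so let the plants reabsorb that labelled gas.
4. Calibrate the sensor with known injections of ¹³CO₂. Ordinary infrared sensors can read it far too low, causing expensive overdosing. In your box, 80 mL adds about 400 ppm.
5. Leak-test the empty box at 2,000 ppm of ordinary CO₂, aiming to lose only a few percent daily. Fit a slack gas bag for pressure changes and ports for feeding.

Budget roughly 0.9 litres of gas per gram of dry plant, including roots, plus a third for losses. If that is tight, grow six to eight plants, which also eases crowding.

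Rehearse for a week with ordinary CO₂, then put in fresh seedlings, scrub with soda lime and remove it before dosing.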